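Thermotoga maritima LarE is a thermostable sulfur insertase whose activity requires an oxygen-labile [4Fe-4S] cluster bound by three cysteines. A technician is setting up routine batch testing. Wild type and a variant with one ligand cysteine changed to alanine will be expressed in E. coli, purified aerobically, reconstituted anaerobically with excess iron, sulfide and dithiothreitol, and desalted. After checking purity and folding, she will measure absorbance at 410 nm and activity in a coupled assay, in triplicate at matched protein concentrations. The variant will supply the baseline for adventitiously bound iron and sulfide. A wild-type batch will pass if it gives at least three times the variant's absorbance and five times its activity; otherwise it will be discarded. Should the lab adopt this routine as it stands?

I need the variant to report only stray iron and sulfide, because both pass marks are ratios against it. Aerobic purification will damage the cluster, but anaerobic reconstitution is there to rebuild it. Matched concentrations and the purity and folding checks cover gross differences between the proteins. None of that tells me the variant's site is empty.

Changing one cysteine leaves two ligands in a thermostable pocket that will probably stay folded. Reconstitution then supplies excess iron and sulfide, along with dithiothreitol, a thiol that can stand in for a missing ligand. The native cluster already manages with only three protein ligands. I therefore see a real chance that the variant assembles a cluster and carries it through a quick desalting step, even if it binds more weakly.

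How much would matter? A [4Fe-4S] cluster absorbs at roughly 15,000 per molar per centimetre near 410 nm. Fully loaded wild type passes only if the variant stays below about 5,000, or a third of a cluster. If stray iron sulfide adds 3,000 to each protein, the limit becomes 6,000, and just 20% occupancy in the variant uses up the margin. Incomplete wild-type loading tightens it further. Absorbance at one wavelength cannot separate these species, and triplicates would only reproduce the bias.

Could the activity criterion rescue the decision? A cluster in the variant might be catalytically useless, giving an easy fivefold difference, but that is unmeasured. In any case, a batch must meet both criteria, so fully active wild type would still be discarded because its comparator was too brown.

Removing all three cysteines would give a more credible absorbance blank, but the purpose here is to identify working enzyme, and activity already requires the cluster.

I would not adopt the routine as it stands. I would drop the variant ratios and pass batches on specific activity, subtracting a no-enzyme blank for the coupled assay and setting the threshold from the first few independent wild-type preparations.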